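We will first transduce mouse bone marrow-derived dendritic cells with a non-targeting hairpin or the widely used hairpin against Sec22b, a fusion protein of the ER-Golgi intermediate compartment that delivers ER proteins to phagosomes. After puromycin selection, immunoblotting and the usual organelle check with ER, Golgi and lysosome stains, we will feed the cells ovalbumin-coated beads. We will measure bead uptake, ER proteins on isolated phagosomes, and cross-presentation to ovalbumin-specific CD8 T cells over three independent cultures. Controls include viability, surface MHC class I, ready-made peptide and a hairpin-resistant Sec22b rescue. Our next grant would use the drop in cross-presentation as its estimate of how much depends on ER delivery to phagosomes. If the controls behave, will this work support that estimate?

A hairpin can silence unintended transcripts, so my first worry is that the drop might have nothing to do with Sec22b. The resistant rescue answers that, because those transcripts would stay silenced while presentation recovered. Both groups also undergo transduction and puromycin selection, so those stresses should cancel.

Next, Sec22b works in ER-Golgi traffic, and losing it could leave cells sick or short of surface MHC class I. Viability, surface staining and ready-made peptide cover that reasonably well, provided the peptide isn't saturating. Bead uptake likewise tells me whether both groups start with the same amount of antigen.

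But equal antigen going in doesn't mean equal antigen surviving. Dendritic cells cross-present well partly because their phagosomes mature slowly and digest gently. Sec22b helps restrain phagosome fusion with lysosomes, and it also tethers ER to other membranes without fusing them. Depleted cells could therefore have phagosomes that both lack ER proteins and acquire proteases early. Ovalbumin destroyed before reaching the cytosol yields fewer epitopes, so presentation could fall even if the missing ER proteins contributed little.

Would any control reveal this? Ready-made peptide bypasses the phagosome. A lysosome stain can look normal while fusion with phagosomes speeds up. The isolated phagosomes are being probed only for ER proteins, and rescue restores every Sec22b function together. A 60 percent drop could thus reflect lost delivery, faster destruction or any mixture, with identical control results. Faster destruction might itself follow from lost delivery, but these measurements can't establish that.

I am fairly confident that this work would support a Sec22b-dependent drop, but using it as the share due to ER delivery risks overstating that share. I would add a time course of ovalbumin degradation on the isolated beads in control, knockdown and rescued cells. Unchanged degradation would strengthen the delivery interpretation, while faster degradation would leave the two contributions unresolved. Meanwhile, the grant should describe the number as the effect of Sec22b depletion.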